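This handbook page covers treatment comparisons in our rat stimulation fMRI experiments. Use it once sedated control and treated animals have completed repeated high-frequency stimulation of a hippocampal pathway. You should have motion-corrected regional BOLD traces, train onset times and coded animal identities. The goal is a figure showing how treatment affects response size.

The usual instinct is to average each group immediately. Sort the sessions first.

1. While blinded, mark whether the first hippocampal response stays elevated. Roughly half do, probably through afterdischarges.
2. Retain that label for all trains and regions, because later responses differ too.
3. Average each animal's late plateau, since early responses are unstable.
4. Compare treatments within a label, so that unequal mixtures cannot pass for effects.
5. Include label counts and whole-group results, because treatment may change which state occurs.

Skip the split when all sessions behave alike.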